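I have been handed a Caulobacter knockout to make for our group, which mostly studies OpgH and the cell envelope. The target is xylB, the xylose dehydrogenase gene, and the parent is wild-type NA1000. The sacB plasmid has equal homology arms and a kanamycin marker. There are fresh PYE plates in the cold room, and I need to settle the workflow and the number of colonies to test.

My first question is whether the construction medium could keep me from recovering this mutant. That happens with OpgH depletion strains and their derivatives, which should be made in M2G with inducer even though they later grow well in induced PYE. The suspected reason is that cells with altered glucan synthesis cope poorly with low osmolarity during transformation and selection.

Here, though, I am deleting a sugar catabolism gene from wild-type cells. Native opgH stays intact, and growth on PYE does not require xylose breakdown. Nothing points to an envelope or osmotic weakness, so I will use the ordinary PYE procedure.

I will select integrants on kanamycin at 30°C, grow them without antibiotic, counterselect on sucrose and patch for loss of kanamycin resistance. Primers outside the arms will distinguish deletions from revertants. About half should be deletions, which makes the chance of missing one among twelve independent colonies 0.5^12, or roughly one in four thousand. A dozen PCRs will do, and I will restreak and freeze two confirmed clones.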